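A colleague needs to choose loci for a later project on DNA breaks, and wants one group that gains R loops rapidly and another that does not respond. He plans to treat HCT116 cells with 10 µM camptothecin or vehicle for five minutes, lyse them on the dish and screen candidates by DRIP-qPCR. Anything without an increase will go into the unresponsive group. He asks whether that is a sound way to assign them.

A DRIP value comes from hybrids that were in the cell and then lasted through lysis, extraction and pull-down. With this pulse and immediate lysis, transient gains at selected loci go undetected and stable gains read low. His unresponsive group could thus contain the very loci he wants as responders.

He should wash treated and vehicle dishes with PBS, give both 15 minutes in drug-free medium, and then lyse with 0.5% SDS and 62.5 µg/ml proteinase K.

Why should waiting matter? Camptothecin traps topoisomerase I at DNA nicks, which reseal after washout but become permanent in SDS. Gains are also detectable without any wait by R-ChIP in crosslinked cells, indicating that they are present when treatment ends. The leading explanation is that nicks let hybrids come apart during extraction, but that step remains unsettled. The advice holds either way, as the improvement in detection does not depend on the explanation being right.

Some hybrid growth during washout is possible, so he should avoid treating the values as exact five-minute sizes. He should assign his groups using the recovered samples.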